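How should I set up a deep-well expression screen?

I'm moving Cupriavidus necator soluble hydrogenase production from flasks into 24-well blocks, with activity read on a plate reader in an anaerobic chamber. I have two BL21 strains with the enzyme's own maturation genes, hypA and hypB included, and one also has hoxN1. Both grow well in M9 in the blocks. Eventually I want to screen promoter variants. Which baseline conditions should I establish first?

Titrate nickel in both strains before fixing anything else. Use 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2 in triplicate, which fills one block per strain and leaves three wells for blanks.

The usual screening habit of adding cofactors in excess can backfire here. In M9 autoinduction, 1 µM should cover either strain. Going to 25–100 µM is unlikely to help, and in the HoxN1 strain it can cost considerable activity and growth. Include the high doses anyway, since the optimum shifts between systems for unidentified reasons. The regulatory hydrogenase with IPTG, for instance, can respond up to 100 µM even alongside a permease. Reports are mixed and fairly thin, so confirm the response in your blocks.

The rest goes as follows.

1. Calculate the least nickel you could need by dividing expected mg/L by kDa. At 8 mg/L and 200 kDa, that is 0.04 µM, before allowing for poor uptake.

2. Analyze the strains separately. HoxN1 should give two to three times the activity, and more nickel won't close that gap. It does partly rescue constructs lacking HypA/HypB, should you make any.

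3. Autoinduce, as IPTG can leave this enzyme inactive. Supplement M9 with 5% LB, 0.1% glucose, 0.8% lactose, 2% glycerol, 100 µM ferric ammonium citrate and 1 µM riboflavin.

4. Shake at 22–25°C, note cell density, and sample several times between 36 and 40 hours. Overrunning can destroy much of the activity.

5. Lyse under argon with 50 mM succinate. Read NAD+ reduction in H2-saturated buffer, including 5 µM NADH so there is no lag.

6. Compute U/mg as (ΔA340 per minute × well volume in mL)/(6.22 × path in cm × mg protein). Use the actual liquid path in the well.

7. Give each strain the lowest dose that achieves its maximum. Aim for around 2–3 U/mg without HoxN1 and 4–7 with it. If you are nowhere close, troubleshoot induction, harvest and lysis along with nickel before screening promoters.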